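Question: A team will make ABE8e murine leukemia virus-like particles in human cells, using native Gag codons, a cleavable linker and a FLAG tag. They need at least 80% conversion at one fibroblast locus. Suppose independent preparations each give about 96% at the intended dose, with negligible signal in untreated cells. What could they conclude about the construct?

Model answer: The editor is made as part of a larger protein, an arrangement in which the partner's coding sequence can curb supply. With AncBE4max, native Gag reduces packaging, probably by limiting expression, and human codons improve editing. One might therefore consider recoding here.

However, a shortage matters only if it leaves targets unedited. At 96%, almost none remain, so enough editor is arriving whether or not the particles are full. The team can conclude that this formulation meets its need at this locus and dose. They should report the efficiency for that formulation and proceed with the existing Gag.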